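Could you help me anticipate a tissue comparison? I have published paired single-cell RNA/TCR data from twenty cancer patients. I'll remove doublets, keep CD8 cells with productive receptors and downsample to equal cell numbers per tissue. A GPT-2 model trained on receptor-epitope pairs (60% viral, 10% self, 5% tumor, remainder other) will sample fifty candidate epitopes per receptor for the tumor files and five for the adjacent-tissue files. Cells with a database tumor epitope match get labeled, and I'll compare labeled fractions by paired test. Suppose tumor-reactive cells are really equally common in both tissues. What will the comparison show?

A cell is labeled if any of its sampled epitopes matches the tumor database, so its chance of being labeled depends on how many draws it gets. Receptors from the tumor get fifty chances, while those from adjacent tissue get five. An identical clonotype found in both tissues would be labeled more often in the tumor file.

The effect is large. As a rough illustration, if each draw independently had a 5% chance of matching, echoing the training mix, five draws would label about 23% of cells and fifty would label about 92%. At 0.5% per draw, the figures would be about 2.5% and 22%. Repeated outputs and differences among receptors would narrow the gap, but it would only disappear if the model almost never produced a match or extra draws almost never added one.

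Downsampling equalizes the number of cells but leaves the draws per cell untouched. Pairing cannot help either, because the bias points the same way in all twenty patients, which is exactly the consistency a paired test detects. To remove it, use the same number of draws and the same sampling settings for both tissues, or simply keep the first five unranked draws for each tumor receptor.

As designed, the comparison will show a substantially higher labeled fraction in tumors, probably severalfold and highly significant, even though tumor-reactive cells are equally common in both tissues.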